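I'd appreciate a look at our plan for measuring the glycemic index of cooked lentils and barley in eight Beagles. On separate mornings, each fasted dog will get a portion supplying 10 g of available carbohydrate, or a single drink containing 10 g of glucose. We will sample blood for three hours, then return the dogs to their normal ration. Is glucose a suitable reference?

It is. Sugar controls cause trouble in sustained feeding for gut outcomes, where a diet of about 45% dextrose gives Beagles diarrhea. Experience there differs among labs, so you would pilot such a diet yourself. Your dogs get one small dose, you are measuring blood, and the index is defined against glucose.

Randomize the order and calculate each incremental area under the blood glucose curve. Divide each food's area by the same dog's reference area, multiply by 100 and average across dogs. Go ahead with the glucose drink.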